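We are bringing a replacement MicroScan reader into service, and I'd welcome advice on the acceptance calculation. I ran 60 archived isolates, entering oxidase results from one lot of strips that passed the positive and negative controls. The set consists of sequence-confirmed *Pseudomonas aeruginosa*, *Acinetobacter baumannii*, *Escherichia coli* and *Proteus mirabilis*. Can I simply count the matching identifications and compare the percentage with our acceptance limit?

One oxidase product can call *Stenotrophomonas maltophilia* positive where another calls it negative, which is enough to shift MicroScan to a different non-fermenter. A second brand is therefore useful whenever that species might be present. Your confirmed set contains none, and all four of your species give clear-cut oxidase reactions, so your ordinary controls suffice here.

Go ahead with the entries you have. Divide the matches by 60, compare the percentage with your preset limit, and investigate discrepancies by your normal procedure. State in the report which four species the verification covers.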